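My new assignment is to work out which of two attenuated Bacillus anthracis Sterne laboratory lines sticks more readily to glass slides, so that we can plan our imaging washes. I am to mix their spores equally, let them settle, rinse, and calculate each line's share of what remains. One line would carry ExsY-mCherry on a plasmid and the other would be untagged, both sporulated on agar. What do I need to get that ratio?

The natural first move is to confirm resistance, then call every red spore tagged and every dark spore untagged. That would bias my ratio. Plasmid-borne ExsY fusions leave some spores dark, often many in bench experience, even when nearly all keep the marker. I would credit those to the other line and could infer a difference in sticking where none exists.

I need ExsY-mCherry in single copy at amyS, with its native promoter and ribosome binding site. It will be dimmer, but should label roughly nine in ten spores or more.

Before mixing, I will select a few hundred spores of the tagged line in brightfield and score them against untagged spores. That gives the labeled fraction p, with standard error sqrt(p(1 − p)/n) for n spores. If a fraction f of the rinsed mixture is red, the tagged line's share is f/p, assuming its labeled and dark spores stick equally well.

I will build the integrated line, measure p for each independent preparation, and compare shares before and after rinsing.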